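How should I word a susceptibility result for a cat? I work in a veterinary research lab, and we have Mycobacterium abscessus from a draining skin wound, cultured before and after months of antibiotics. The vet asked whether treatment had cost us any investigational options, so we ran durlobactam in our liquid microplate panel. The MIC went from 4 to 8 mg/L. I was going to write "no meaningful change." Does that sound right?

**Best answer:** Write "broth testing cannot exclude resistance" for now. One doubling is ordinary assay noise, yet it is also all that a highly durlobactam-resistant M. abscessus may show in liquid. Without functional PonA1, its MIC on agar can climb over sixteenfold.

Run both cultures together on 7H10 agar with twofold drug steps spanning 1–128 mg/L. On day five, divide the later MIC by the earlier one. A ratio of four or more, confirmed independently, indicates reduced susceptibility. This behavior is known from laboratory strains, and its meaning for treatment is unknown.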